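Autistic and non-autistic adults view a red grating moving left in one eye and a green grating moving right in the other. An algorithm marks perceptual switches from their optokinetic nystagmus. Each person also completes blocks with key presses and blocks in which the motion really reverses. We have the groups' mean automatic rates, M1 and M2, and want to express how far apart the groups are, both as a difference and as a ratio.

Suppose perception switches T times per minute. The algorithm catches a fraction h, while blinks and noise contribute f spurious switches per minute. Then

M = hT + f.

The error is M − T = f − (1 − h)T, which is positive below T = f/(1 − h) and negative above it. Slow switchers thus gain counts and fast switchers lose them, although the linear relation permits an excellent correlation.

If both groups share h and f, subtraction gives M2 − M1 = h(T2 − T1). The raw difference is therefore too small, and the estimates we need are

T2 − T1 = (M2 − M1)/h and T2/T1 = (M2 − f)/(M1 − f).

Obtain h and f as the slope and intercept of automatic against reported rates. Confirm them on the real reversals, because report noise lowers the slope too. Fit each group first. If their errors differ, the gap could even be exaggerated, and each needs its own T = (M − f)/h.

Bootstrap people through fitting and comparison, and show raw values alongside. This model is an interpretation of sparse evidence, so check that corrected rates match reference rates in data withheld from the fit.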